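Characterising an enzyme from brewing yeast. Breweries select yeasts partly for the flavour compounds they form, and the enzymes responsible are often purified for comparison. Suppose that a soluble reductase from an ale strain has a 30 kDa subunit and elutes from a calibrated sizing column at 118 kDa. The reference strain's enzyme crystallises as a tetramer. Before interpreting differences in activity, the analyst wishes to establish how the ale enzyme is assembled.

The customary calculation divides 118 by 30 and accepts four because the structure agrees. Its weakness is that elution measures hydrodynamic size after dilution. Elongated particles read high, compact or dissociating ones read low, and exchanging species merge. A hexamer may therefore land on precisely the expected value. Such errors vary between proteins, and no correction factor removes them.

Begin by establishing which molecule is in the tube. Align the ale sequence with the crystallised sequence, paying particular attention to cysteines, since one substitution can change the prevailing assembly. Run SDS-PAGE with and without reductant. If disulfide-linked dimers appear, compare native masses with and without DTT, or test a variant lacking the cysteine. Such effects may be rare, and a disulfide in purified protein need not exist in the cell.

The central step is to determine the masses of individual species, preferably in two ways. Native mass spectrometry spans roughly 0.2–40 µM, requires volatile buffer and gives only relative abundances. Mass photometry accepts most buffers near 100 nM, but its 30–40 kDa limit makes this monomer unreliable to detect. Multi-angle light scattering is free of shape bias but averages overlapping species.

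Repeat these measurements at several concentrations and intervals after dilution. Changing proportions signify equilibrium, described for dimerisation by Kd = [monomer]²/[dimer]. Unchanging mixtures suggest covalent or kinetic trapping.

Two optional tools need care. With small-angle X-ray scattering, fit the entire curve to mixtures that include assemblies not seen in the crystal, because forward scattering supplies only an average and carries any concentration error. With AlphaFold Multimer, try several copy numbers and examine models scoring above 0.85 in ipTM for clashes or incomplete symmetry. These are only candidates, and prediction can miss hexamers and disulfide effects.

Finally, confirm agreement at comparable concentrations, and list each species with its concentration, buffer, redox state and variant. Direct measurements on the ale enzyme outrank the database. Without them, report an apparent mass and a provisional stoichiometry.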